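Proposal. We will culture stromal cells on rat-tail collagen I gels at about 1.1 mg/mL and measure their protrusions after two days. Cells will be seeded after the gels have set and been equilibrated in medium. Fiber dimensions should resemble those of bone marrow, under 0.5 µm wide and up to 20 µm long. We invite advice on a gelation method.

Review. Acid from the collagen stock won't threaten the cells, since they arrive after equilibration.

Matching a self-assembled network to tissue does require thought, because conditions during assembly set its scale. Ordinary gels fail when the target is long, thick bundles. Those call for 8 kDa polyethylene glycol at 100% fractional volume occupancy, which outdoes gelation at 4 °C. Larger versions of the polymer enlarge fibers less, possibly because of viscosity.

Your target, however, is marrow, and uncrowded collagen, the finest of these preparations, already resembles it. There is no shortfall to correct. Use the ordinary method: neutralize the collagen to pH 7.5, dilute it to 1.1 mg/mL in PBS, cast, and incubate for one hour at 37 °C. Then equilibrate and seed as proposed.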